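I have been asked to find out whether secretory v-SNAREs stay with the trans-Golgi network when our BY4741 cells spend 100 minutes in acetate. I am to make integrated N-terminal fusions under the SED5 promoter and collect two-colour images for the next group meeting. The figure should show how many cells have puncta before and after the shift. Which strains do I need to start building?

My instinct is GFP-Snc1, but at this expression level it goes diffuse in almost every starved cell. I would end up telling everyone that the compartments had gone. GFP-Snc2 stays bright on a few enlarged puncta under the same conditions, for reasons that are unknown. So I need a single GFP on Snc2, at its own locus.

I also need to identify those puncta. Tlg2 and Drs2 would both work, but pairing GFP-Tlg2 with mCherry-Snc2 leaves me a dim red signal, so that is my reserve. Our Sec7 marker would need validating in starved cells first.

I will photograph growing cells, switch to 2% potassium acetate, and image at about 25 and 85 minutes. I should see roughly five trans-Golgi dots per cell give way to about two larger ones, dwindling with time. I will count cells with foci in each colour before confirming overlap, and my legend will claim nothing about native Snc1.

The first strain I build will be GFP-Snc2 with Drs2-3xmCherry.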